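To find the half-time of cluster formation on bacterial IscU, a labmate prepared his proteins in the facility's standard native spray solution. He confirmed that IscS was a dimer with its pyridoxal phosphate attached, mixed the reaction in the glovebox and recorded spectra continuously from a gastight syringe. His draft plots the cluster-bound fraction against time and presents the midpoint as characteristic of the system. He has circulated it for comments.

Repeat the experiment in 200 mM ammonium formate, pH 8.0, and calibrate that medium optically before quoting a half-time. The standard native spray solution is ammonium acetate, which holds back IscS-driven assembly. Expect desulfurase activity to be roughly fourfold lower in it, although assembly may be affected by a different factor, so the existing curve cannot simply be rescaled. An intact dimer carrying its cofactor does not establish that the enzyme is turning over normally.

Set up two anaerobic cuvettes, one with the formate and one with 50 mM Tris, 150 mM NaCl, pH 8.0. Give each 10 µM IscU, 2 mM DTT, 50 µM L-cysteine and 20 µM ferrous ammonium sulfate, then initiate with 0.2 µM IscS. Compare the early rises at 456 nm. Formate will probably lag too, and the slope ratio belongs in the draft.

Afterwards, spray a new formate reaction, allow for the delay between mixing and acquisition, and see whether it follows the cuvette trace. Describe the midpoint as a value for comparisons in formate, without claiming that it applies in cells.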